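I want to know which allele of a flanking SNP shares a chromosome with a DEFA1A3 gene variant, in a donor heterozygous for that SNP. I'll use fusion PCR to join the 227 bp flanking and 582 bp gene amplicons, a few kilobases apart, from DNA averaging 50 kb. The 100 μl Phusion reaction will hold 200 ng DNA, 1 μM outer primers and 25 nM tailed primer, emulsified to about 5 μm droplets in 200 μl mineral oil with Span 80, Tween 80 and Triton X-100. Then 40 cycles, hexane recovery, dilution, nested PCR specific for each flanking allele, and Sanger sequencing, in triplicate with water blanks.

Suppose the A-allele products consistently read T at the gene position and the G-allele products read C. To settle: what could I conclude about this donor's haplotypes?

Emulsion fusion PCR preserves phase because the two amplicons are made and joined inside a droplet holding one genomic fragment. With DNA averaging 50 kb, most fragments that carry the flanking SNP will also carry the gene site a few kilobases away.

False joins would matter if fragments from both homologues often shared a droplet. A 5 μm droplet holds about 65 femtolitres, so 100 μl makes roughly 1.5 billion droplets. The 200 ng of DNA supplies about 60,000 haploid genomes, or one copy of the flank per 25,000 droplets. Even allowing for several DEFA1A3 copies per chromosome, uneven droplet sizes and some merging, shared occupancy will be rare. Extensive emulsion breakdown would also join alleles indiscriminately, giving the same mixed T/C trace from both allele-specific reactions. It would not reproducibly assign a different base to each flanking allele, so the observed pattern itself shows that compartmentalisation worked well enough.

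With agreement across triplicates and clean water blanks, I can conclude that A is in cis with T on one chromosome, and G is in cis with C on the other. Since DEFA1A3 is tandemly repeated, that assignment describes the gene sequence captured with the flank, principally the nearest copy, and does not type every copy in the array. The donor's haplotypes across this interval are A–T and G–C.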